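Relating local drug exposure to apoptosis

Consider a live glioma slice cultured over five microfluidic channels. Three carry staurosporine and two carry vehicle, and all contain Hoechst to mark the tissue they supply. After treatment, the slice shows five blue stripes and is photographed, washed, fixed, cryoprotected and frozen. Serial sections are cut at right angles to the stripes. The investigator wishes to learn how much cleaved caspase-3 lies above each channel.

The stripes must be recorded before any liquid touches the sections. Hoechst can hold its position through fixation and sectioning, yet label all nuclei upon rehydration. A slide that is stained first may therefore show broadened lanes or none, even if DAPI is omitted.

Bring the slides to room temperature in a sealed container with desiccant, and air-dry them in the dark. Image each entire section dry and uncovered, capturing both Hoechst and the tissue outline. Confirm that the delivery surface is labeled and that the bands match the channel spacing and the earlier photograph. Only then immunostain and image again.

Register the two images using edges and holes, never the caspase signal. Transfer the lane centers from the dry image and draw strips of equal width and depth, much wider than the registration error. Divide caspase-positive area by tissue area in each strip, and compare drug with vehicle.

Residual dye probably enters cells that are now all permeable, but this mechanism is untested and the speed is unknown. Imaging a spare section before and after wetting shows how a given tissue behaves.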